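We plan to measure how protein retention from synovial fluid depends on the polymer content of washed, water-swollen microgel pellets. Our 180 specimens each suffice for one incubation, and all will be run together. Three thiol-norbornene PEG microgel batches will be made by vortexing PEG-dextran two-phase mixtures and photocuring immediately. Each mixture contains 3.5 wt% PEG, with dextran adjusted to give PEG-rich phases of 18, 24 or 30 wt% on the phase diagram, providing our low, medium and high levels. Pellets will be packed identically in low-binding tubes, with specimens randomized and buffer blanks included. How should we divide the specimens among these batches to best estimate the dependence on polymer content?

For a straight-line dependence I would put 90 specimens at each extreme, and to see curvature I would move some to the middle. Either design gets its precision from the spread in polymer content, so I need to know what that spread is. The protein encounters washed, swollen pellets, and similar retention across batches could mean either that polymer content doesn't matter or that the pellets barely differ in it.

The 18, 24 and 30 wt% values describe equilibrium phases before curing. Immediate curing might catch the droplets short of equilibrium, although diffusion over tens of microns takes only seconds, so that worries me less than washing. Once the dextran is gone, so is the osmotic pressure that concentrated the PEG, and each network swells to a level set by its crosslinking. For ideal networks with equal strand length in a good solvent, swollen concentration scales roughly as curing concentration to the power 0.4. That would shrink my nominal 1.7-fold range to about 1.2-fold. Loops and entanglements could preserve more of it, while unequal partitioning of crosslinker or initiator could shift it either way, so this is only a rough estimate.

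Identical packing doesn't restore the contrast, since particle size and softness also affect how much water sits between the microgels. Randomization handles specimen differences, low-binding tubes limit wall adsorption, and blanks reveal background from the gels, but none tells me the polymer content. With every specimen consumed in one run, I couldn't recover from discovering afterwards that the three levels were nearly the same.

That risk is too large to allocate the specimens yet. I would first measure dry mass per wet mass on replicate pellets, washed and packed as for the assay, correcting for any buffer salts. If the batches are well separated relative to pellet scatter, I would assign 72, 36 and 72 specimens in order of measured content and regress on those values. If they bunch together, I would reformulate, for example by changing PEG arm length, before using any synovial fluid.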